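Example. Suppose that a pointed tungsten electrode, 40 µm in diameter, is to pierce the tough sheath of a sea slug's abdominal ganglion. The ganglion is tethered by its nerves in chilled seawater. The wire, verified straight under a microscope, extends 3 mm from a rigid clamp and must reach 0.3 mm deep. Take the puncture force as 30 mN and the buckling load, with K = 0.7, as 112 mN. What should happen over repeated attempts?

Solution. A kink is the familiar reason for a fine wire to fail, but this one has been checked for straightness.

Less visible is the assumption that the thing being pierced will also serve as a bearing. A rounded body on slack supports may offer little resistance to sideways motion. Without that resistance, a column's effective length nearly triples, and its buckling load, which varies as the inverse square, falls about eightfold.

The electrode's capacity thus lies between about 14 and 112 mN, with the required force inside that range. A prediction of certain entry would be too hopeful. Mammalian dorsal root ganglia give a mixture of punctures and buckling at such margins, probably because tips skate and tissue rolls. A similar mixture is plausible in the slug, although its proportions cannot be calculated.

For dependable entry, give the point no credit for pinning and design with K = 2 before applying a safety factor. The shallow target makes shortening convenient: 2 mm of free wire barely carries 30 mN, while 1.4 mm carries about 63 mN without enlarging the wound. Test both the original and the 1.4 mm lengths on fresh, tethered ganglia while recording force and video. Puncture gives a sudden fall in force. Bowing without that fall, well below the pinned prediction, would support the suspicion.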